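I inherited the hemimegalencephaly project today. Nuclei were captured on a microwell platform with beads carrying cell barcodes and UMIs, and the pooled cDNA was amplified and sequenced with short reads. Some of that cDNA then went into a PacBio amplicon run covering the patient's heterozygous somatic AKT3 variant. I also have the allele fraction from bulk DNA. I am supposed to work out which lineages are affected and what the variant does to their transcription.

Short reads from the same cDNA give separate evidence that a molecule existed. Even accurate PacBio reads can be chimeric, so barcode matching plus consensus could give me too many mutants. I'll keep that permissive set and build a strict one, requiring each barcode and UMI pair to occur in the AKT3 short reads, then compare both with bulk DNA. Strict calls will decide which lineages are carriers. Permissive calls will serve only for expression comparisons inside them. Any microglia still mutant under strict calling get a DNA check before removal, since their status is disputed.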